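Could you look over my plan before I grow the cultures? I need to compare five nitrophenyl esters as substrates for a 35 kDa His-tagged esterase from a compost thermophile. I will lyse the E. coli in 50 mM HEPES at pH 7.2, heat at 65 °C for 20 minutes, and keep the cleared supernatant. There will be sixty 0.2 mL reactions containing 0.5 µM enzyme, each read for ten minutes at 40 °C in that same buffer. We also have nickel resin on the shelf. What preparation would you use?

Use the heat step as you planned, and leave the resin on the shelf. I would favour unheated affinity purification if you were heating at neutral pH and then assaying in acid, because such preparations can precipitate and make real substrates look inactive. That caution rests on experience with just one enzyme. Your esterase stays in the same near-neutral buffer from lysis to readout, so it never undergoes that shift.

The amount needed in mg is µM × mL × kDa / 1000. For you, that is 0.5 × 12 × 35 / 1000, or 0.21 mg. Make about twice that to cover setup and repeats, and estimate the esterase content against gel standards, since some host protein will remain.

Run the ordinary small pilot by holding an aliquot at working concentration and 40 °C for ten minutes. Spin it, compare supernatant and pellet by SDS-PAGE, and confirm hydrolysis of a known substrate. Then run the panel, including enzyme-free blanks for spontaneous hydrolysis and heated empty-vector lysate for host activity. Subtract the background and compare initial rates as usual.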